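Have you ever wondered what a sham injection does to a mouse? Researchers tagging pain-responsive neurons find that handling and puncture activate the very region they study. If they tag too early, saline controls fill with labelled cells and the pain-specific signal is obscured. Any control that is itself an intervention can mimic the treatment and conceal it.

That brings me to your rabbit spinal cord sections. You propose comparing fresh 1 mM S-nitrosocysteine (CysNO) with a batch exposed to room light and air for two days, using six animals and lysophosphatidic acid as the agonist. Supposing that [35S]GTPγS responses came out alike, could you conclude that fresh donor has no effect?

You could not, because your older batch may be that sham injection. In rat brain sections it suppresses receptor responses almost completely, probably through decomposition products, while fresh donor inhibits this response and enhances muscarinic ones. Your tissue may differ, but equal readings could mean that both groups are inhibited. Delay rescues the neuron experiment, whereas here ageing creates the trouble.

Please treat aged donor as a separate treatment of unproven inertness. Compare both batches with untreated and pH-matched vehicle sections, correcting each for basal binding, and include adenosine A1 to look for indiscriminate suppression. If fresh donor inhibits, test specificity with fresh S-nitrosoglutathione and reversal by 1 mM dithiothreitol during labelling.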